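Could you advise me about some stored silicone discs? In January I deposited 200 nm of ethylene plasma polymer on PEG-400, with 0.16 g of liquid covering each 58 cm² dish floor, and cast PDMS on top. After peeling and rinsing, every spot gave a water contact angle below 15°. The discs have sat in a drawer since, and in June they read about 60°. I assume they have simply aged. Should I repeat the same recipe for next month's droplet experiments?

Make a fresh batch by the same recipe, timed so that you use it within a week of peeling. Ageing is the sensible reading. These surfaces drift to roughly 50–70° over months, probably because mobile siloxanes migrate to the face.

Poor wetting can also originate during fabrication, when the PEG is deeper than about 50 μm and the skin fails to close or survive casting. That produces angles near 115° from the day of peeling. Your loading works out to 10,000 × 0.16/(1.123 × 58), or about 25 μm, comfortably within the desired 20–30 μm. Your January readings also show that the skin transferred. There is no reason to alter the amount of liquid or the plasma settings.

Rinse the new discs as before, label them with the peeling date, and measure several spots on a spare just before the droplet work. If the experiments will run for many weeks, stagger your batches so that you always compare surfaces of similar age.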